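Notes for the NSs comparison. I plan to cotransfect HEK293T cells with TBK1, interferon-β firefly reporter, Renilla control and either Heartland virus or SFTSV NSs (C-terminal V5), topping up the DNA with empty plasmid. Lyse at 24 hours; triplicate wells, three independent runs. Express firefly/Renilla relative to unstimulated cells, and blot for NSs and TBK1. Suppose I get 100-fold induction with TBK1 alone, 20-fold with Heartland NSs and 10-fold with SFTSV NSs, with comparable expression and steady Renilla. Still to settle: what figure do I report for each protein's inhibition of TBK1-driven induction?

Your calculation relies on Renilla tracking transfection independently of the inhibitor, and on each well receiving a comparable stimulus. That can fail with viral proteins, since some phlebovirus NSs proteins shut down host transcription, which could distort the normaliser or reduce TBK1 production. Here, steady Renilla and comparable expression argue against either. You would need a large loss of TBK1 or a large shift in Renilla to mimic five- to tenfold suppression, and your controls would show it.

I also considered whether V5 could disturb folding or cover a binding surface. It is a short tag, it sits at the same end of both proteins, and both remain strongly inhibitory, so serious misfolding is unlikely. A modest effect on potency is possible and would matter for a fine ranking of the native proteins, but it would not change the figures for the constructs you tested.

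Report about 81% inhibition for Heartland NSs and 91% for SFTSV NSs. Because unstimulated cells equal 1, the induction above baseline is 99, giving 100 × (1 − 19/99) = 80.8% and 100 × (1 − 9/99) = 90.9%. Without baseline subtraction, the values are 80% and 90%, or fivefold and tenfold reductions, so just state which convention you use. Calculate inhibition against each run's own TBK1-only control, then give the mean and spread of the three runs, describing it as inhibition of TBK1-driven interferon-β promoter activity by V5-tagged NSs at this plasmid dose.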